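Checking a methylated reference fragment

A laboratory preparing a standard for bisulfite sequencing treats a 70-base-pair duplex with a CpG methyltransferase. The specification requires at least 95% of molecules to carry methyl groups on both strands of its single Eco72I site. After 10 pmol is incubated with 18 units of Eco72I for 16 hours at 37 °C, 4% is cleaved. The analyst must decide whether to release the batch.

This result cannot justify release. Such a digest cuts unmethylated DNA completely and spares fully methylated DNA, but roughly half of hemimethylated DNA survives, whichever strand is modified. Protection is only partial despite a methyl adjoining the cleaved bond or a modest enzyme excess.

Digest synthetic controls in all four methylation states alongside the batch, and measure h, the hemimethylated fraction cut, because one half is only a crude guide. For a cut fraction C, incomplete methylation lies between C and C/h. Here that means about 4% to 8%, which straddles the limit.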